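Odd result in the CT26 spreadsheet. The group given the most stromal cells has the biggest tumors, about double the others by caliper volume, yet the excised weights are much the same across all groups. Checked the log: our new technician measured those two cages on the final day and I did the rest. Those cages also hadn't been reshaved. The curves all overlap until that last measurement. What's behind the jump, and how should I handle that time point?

The jump is almost certainly a measurement artifact. It appears only on the day those cages had a different operator and unshaved fur, and the weights don't support it.

Fur adds to both diameters and hides the tumor edge, and people differ in how firmly they close the calipers. With volume calculated as length × width²/2, reading each diameter just 26% high doubles the result, so a 10 by 8 mm tumor only has to be recorded as about 12.5 by 10. You can't separate fur from technique here, but you don't need to.

Check the raw entries for swapped length and width or a changed formula, then plot final volume against weight, colored by operator. Those two cages should sit above the line formed by the rest.

For that time point, I'd do the following:

- Use the excised weights as your endpoint evidence, and report that they show no clear difference between groups. If volume was your planned primary outcome, say why you departed from it.
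- End the growth curve analysis at the previous measurement for every group, so that they're all treated alike.
- Keep the final readings in the spreadsheet with a note, disclose the exclusion, and show the analysis with and without them.
- Don't apply a correction factor, because operator and treatment are completely confounded.

There's no need to repeat the experiment for this alone. Next time, have one blinded person measure throughout, shave all cages on the same schedule, and mix treatments within cages. It's also worth having you and the technician independently measure the same ten shaved tumors, which will show any offset and bring your techniques into line.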